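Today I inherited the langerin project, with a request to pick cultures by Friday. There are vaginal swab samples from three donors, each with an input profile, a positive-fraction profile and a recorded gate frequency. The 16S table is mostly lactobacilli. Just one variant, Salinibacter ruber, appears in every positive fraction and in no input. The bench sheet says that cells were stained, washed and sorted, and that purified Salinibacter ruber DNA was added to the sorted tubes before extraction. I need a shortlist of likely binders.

I would normally drop anything missing from the inputs, although that can throw away binders that become detectable only once the sorter concentrates them. If an unexplained organism recurred in the positive fractions, I would leave it unscored and consider it for culture, however odd its habitat.

But this Salinibacter went in as purified DNA after sorting. It never passed through the gate, and nothing else shows its pattern. I can remove its reads, recalculate the proportions and filter normally.

I will keep variants detected in all three inputs and above 0.1% in at least two. Each gets f × p / u per donor, meaning gate frequency times positive-fraction share divided by input share. After checking that the scores do not track input abundance, I will culture those with the highest means, covering every species a variant matches.

Then I will titrate langerin, including the sorting concentration, beside unstained and detection-antibody-only tubes. I will call binding specific only if 20 µg/mL mannan and 10 mM EGTA each reduce it.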